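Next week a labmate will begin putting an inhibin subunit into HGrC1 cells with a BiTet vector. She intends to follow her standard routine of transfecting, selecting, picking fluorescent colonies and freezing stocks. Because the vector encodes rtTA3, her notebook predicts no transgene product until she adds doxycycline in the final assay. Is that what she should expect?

She can't rely on it. HGrC1 was immortalized with Tet-Off, and clones made this way can express without doxycycline. Leftover tTA activator is the likely cause, though picking leaky colonies could contribute.

Before selection, she should test the vector with and without the drug, comparing unnormalized expression with parental cells. If untreated cells are quiet and induction is strong, she can continue, checking each clone's baseline. If they already express strongly, she should use matched fluorescent-protein-only controls for sustained expression, or try a tTA-free host for timed onset.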